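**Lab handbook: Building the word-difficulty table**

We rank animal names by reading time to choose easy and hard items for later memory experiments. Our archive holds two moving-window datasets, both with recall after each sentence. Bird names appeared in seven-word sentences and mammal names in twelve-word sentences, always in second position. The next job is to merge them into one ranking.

A straight merge could falsely rank mammals as easier. Words can be read about a quarter faster in longer sentences, even when the extra material comes later and must be remembered.

1. Keep the archived rankings separate, because animal class and sentence length cannot be disentangled statistically here.
2. Retest both classes together in equally long sentences, because matching word position is insufficient.
3. Rank names by mean log time from that retest. A blanket 25% adjustment is unsafe because the effect's size is not established across materials.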